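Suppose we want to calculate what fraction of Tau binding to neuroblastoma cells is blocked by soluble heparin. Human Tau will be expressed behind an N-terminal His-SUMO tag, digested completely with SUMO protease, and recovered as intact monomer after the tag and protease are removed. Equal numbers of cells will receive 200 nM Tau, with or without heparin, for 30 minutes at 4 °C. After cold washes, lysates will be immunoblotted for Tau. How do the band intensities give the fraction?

The usual approach is to subtract background and take a ratio, and its weakness is that it describes only the protein actually applied, which may not behave like Tau if it carries a tag. APEX2 left on the N-terminus can abolish monomeric Tau's binding to neuroblastoma cells, far though it is in sequence from the heparin-binding repeats. An experiment needing an attached enzyme should therefore start with a C-terminal fusion and verify it against untagged Tau. In this preparation, His-SUMO is cut off and removed. The applied protein is untagged Tau, and the ordinary calculation holds.

1. Within the blot's linear range, intensity is I = B + kT. Here T is the amount of added Tau retained, k is the signal per unit of Tau, and B is background, including any Tau the cells make themselves.

2. Cells given no Tau have T = 0, so their lane measures B.

3. Cells given Tau alone yield I₀ = B + kT₀, and cells given Tau with heparin yield I₁ = B + kT₁.

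4. With equal loading on one membrane, k is shared and cancels. The fraction remaining is T₁/T₀ = (I₁ − B)/(I₀ − B).

5. The fraction blocked is therefore F = 1 − (I₁ − B)/(I₀ − B).

Run a dilution series of the input protein to confirm that the bands fall within the linear range. Make sure that I₀ stands clearly above B, since a denominator near zero makes the ratio unstable. The result applies to the Tau and heparin concentrations used.

Keep the expression construct as it is, calculate F for each independent experiment, and report the mean and spread as the fraction of Tau binding blocked by heparin.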